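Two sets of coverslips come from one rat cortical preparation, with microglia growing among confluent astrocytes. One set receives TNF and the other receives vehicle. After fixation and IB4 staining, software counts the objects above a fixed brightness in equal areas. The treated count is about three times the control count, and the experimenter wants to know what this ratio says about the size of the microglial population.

Let N be total microglia and f the round fraction. If IB4 reveals round cells while ramified cells merge with astrocyte background, the count approximates fN. The measured ratio is then

(f treated / f control) × (N treated / N control).

Rounding alone could therefore triple it. To separate the factors, measure N by counting nuclei in Iba1-positive bodies, which include both shapes. Obtain f by dividing the round, IB4-bright subset by N. The premise has only qualitative support, so check how many Iba1-positive cells lectin misses on double-stained controls.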